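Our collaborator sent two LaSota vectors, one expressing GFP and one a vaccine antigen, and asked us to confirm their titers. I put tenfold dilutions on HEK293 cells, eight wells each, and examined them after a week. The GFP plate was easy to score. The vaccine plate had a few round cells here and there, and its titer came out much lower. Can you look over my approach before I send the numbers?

Reporting now could label a perfectly good vaccine stock as weak. Sparse rounding may be all this construct does to HEK293, so some of your negative wells could be infected. The readable GFP plate cannot rule that out, because visible damage depends on the insert and medium.

Repeat both titrations on adherent Vero, where infection typically clumps cells and tears the monolayer. Avoid DF-1, which may give no visible signal.

Use 15,000 cells per well in 100 µL of serum-free VP-SFM plus glutamine. After overnight attachment, replace this with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin. Incubate at 37°C and score against trypsin-treated mocks at four and seven days, allowing for smaller vaccine aggregates.

Find the last dilution with eight positives, 10^−x. Add its positive fraction to all later ones to obtain S. Your titer is 10^(x + S + 0.5) TCID50/mL.

This advice has limited testing behind it, so run triplicate Vero and HEK293 plates together to see how much of the shortfall comes from the assay.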